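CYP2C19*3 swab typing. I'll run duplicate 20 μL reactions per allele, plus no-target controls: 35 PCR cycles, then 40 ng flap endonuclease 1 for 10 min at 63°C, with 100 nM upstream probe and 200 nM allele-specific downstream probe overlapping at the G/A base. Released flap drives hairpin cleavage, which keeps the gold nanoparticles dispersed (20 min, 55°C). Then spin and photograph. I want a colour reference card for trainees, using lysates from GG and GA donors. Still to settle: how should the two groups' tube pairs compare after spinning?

GG donors should give one red tube and one clear tube: the G reaction stays red, while the A reaction has a nearly colourless supernatant over a dark pellet. GA donors should give two red tubes. Duplicates should agree, and the no-target controls for both probes should be clear with a pellet.

The difference comes from the overlap at the variant base. When the downstream probe matches, it forms the structure that flap endonuclease 1 recognises, and its flap is released. That flap drives hairpin cleavage, so the gold stays dispersed and remains in suspension during a brief spin. With a mismatched probe, little flap is released, the hairpin stays largely intact, and the particles aggregate and sediment. GG amplicon activates only the G probe, whereas GA amplicon activates both.

A heterozygote has only about half as much target per allele, which might suggest paler tubes. However, 35 PCR cycles supply abundant amplicon, and each target and released flap supports repeated cleavage, so a twofold difference should leave both GA tubes clearly red.

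For the card, photograph the pairs against white under the same lighting and spin conditions, with G on the left and A on the right. Label red/clear as GG (*3 absent), red/red as GA (*3 carrier), and clear/clear as the no-target control. A donor sample giving clear/clear has failed and needs repeating.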